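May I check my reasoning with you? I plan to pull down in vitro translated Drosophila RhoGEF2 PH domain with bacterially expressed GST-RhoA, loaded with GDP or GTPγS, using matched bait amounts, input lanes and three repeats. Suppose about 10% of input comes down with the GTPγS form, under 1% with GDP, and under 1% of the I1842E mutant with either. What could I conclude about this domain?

I picture myself as the PH domain, newly translated and drifting in lysate when the beads arrive. I meet a great deal of GST, and could stick to it or to the bead surface. But I meet the same GST and beads in the GDP tube, where under 1% of me stays. To explain 10% recovery, that stickiness would have to rise more than tenfold with a change of nucleotide in RhoA. GST has no reason to behave that way, so the GDP sample already bounds this background.

Next I ask whether RhoA stays in its assigned state during the incubation. With magnesium present it releases nucleotide slowly, and it barely hydrolyses GTPγS. Some GDP bait might pick up GTP from the lysate, and some of me will fall off during each wash. These would tend to narrow the contrast or lower recovery, and the clear difference shows that the two states survived well enough.

As the I1842E mutant, I carry a charge in place of a hydrophobic side chain. I might have lost a contact with RhoA, or I might fold less well. The input lane shows that I was made, but cannot distinguish these. That limits the explanation for the mutant without weakening the wild-type result.

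I would conclude that the PH domain is sufficient to associate selectively with active RhoA, and that I1842E disrupts this association. Direct binding through a hydrophobic surface including I1842 is the likeliest reading, consistent with related RhoGEF PH domains, though purified proteins would be needed to formally exclude a lysate bridge. I would not read the 10% as an affinity, or as proof of feedback in the fly.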